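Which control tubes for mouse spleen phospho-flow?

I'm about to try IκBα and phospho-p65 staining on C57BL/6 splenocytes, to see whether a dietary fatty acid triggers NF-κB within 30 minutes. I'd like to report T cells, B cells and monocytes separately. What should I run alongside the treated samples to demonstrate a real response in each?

Split your positive controls: 50 nM PMA alone for T and B cells, and 100 ng/mL ultrapure LPS for monocytes, both for 30 minutes at 37°C against vehicle. In cultured healthy human PBMCs, PMA shifts essentially all T and B cells without ionomycin, yet gives no robust monocyte signal, so one tube won't serve everything.

That pattern may differ in mice, whose B cells also respond to LPS. Check your first spleen for complete lymphocyte shifts beside a PMA/ionomycin tube, and for a monocyte LPS response. Build your layout around separate PMA and LPS tubes.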